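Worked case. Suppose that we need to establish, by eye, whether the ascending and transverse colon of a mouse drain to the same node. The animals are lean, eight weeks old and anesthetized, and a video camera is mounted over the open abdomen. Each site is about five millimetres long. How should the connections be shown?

Fat obscuring the nodes is a common concern, but a minor one in lean young animals.

The harder matter is that an invisible flow from a small area must be judged through something added to it. An additive that moves too freely exaggerates the territory, and one that lodges erases it.

Here, 2% Evans or Chicago blue would spread and could make two drainage fields look like one. India ink or graphite would remain in the wall, suggesting no connection at all.

Chinese calligraphy ink both stays local and reaches the node within seconds. This could not be deduced from its colour or carbon content, and its cause is untested, so one black ink cannot stand in for another. Take a known brand such as AMI, as supplied, and confirm in the ileum that a compact deposit darkens a node within a minute. Then start recording, raise a 10 µl subserosal pocket with a 29G needle, and photograph at one minute. Expect the ascending colon to mark the large node nearest the caecum, and the transverse colon a smaller colonic node.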